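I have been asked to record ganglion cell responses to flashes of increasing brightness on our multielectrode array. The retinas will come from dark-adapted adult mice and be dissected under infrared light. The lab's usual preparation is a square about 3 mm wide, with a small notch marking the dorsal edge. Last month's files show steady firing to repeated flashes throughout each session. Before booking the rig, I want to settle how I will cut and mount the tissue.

Responses across a piece of retina can be lost to one local injury if it starts spreading depression, a travelling wave of depolarisation. Bird retina is prone to this, and cut corners tend to set it off. With chick tissue, I would cut a rounded piece from an area that had never folded, even if that made it smaller. My animals are mice, however, and mouse retina does not normally need that precaution. I will cut the usual square, keep the dorsal notch, mount it gently with the ganglion cells down, and record the flash series.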